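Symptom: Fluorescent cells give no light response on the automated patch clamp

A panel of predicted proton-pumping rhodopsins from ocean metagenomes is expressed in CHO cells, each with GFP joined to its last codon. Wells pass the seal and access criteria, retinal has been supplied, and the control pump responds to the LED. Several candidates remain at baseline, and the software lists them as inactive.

Most people first turn up the light or sort for brighter cells. Neither helps if GFP itself has disabled the pump. Direct C-terminal attachments can do this, including small epitopes, and a glowing membrane does not exclude it.

Change those calls to "undetermined" and reload the plate with the control pump and three versions of each affected gene:

- Keep the existing fusion as the baseline.
- Add a tag-free version with its own C terminus. A response here points to tag interference, but silence may only mean that little protein reaches the surface.
- Add a version built for delivery. Remove any predicted targeting peptide, prepend amino acids 1–105 of the rat gastric H+/K+-ATPase β-subunit, separate rhodopsin from GFP with the Kir2.1 Golgi trafficking signal, and finish with the Kir2.1 ER export signal.

Transfect all versions in parallel. If none responds, examine the tag-free protein by an independent method. This remedy derives from very limited oocyte work, so try it on a few genes first. Leave fusions that already respond clearly as they are.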